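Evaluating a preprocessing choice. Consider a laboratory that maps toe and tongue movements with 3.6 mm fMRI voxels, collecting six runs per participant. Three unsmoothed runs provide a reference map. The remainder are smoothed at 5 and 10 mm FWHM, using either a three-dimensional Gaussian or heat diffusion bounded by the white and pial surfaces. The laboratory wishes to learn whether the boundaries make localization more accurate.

Width tells us how far a kernel reaches, whereas noise reduction depends on how many voxels it gathers. A thin cortical ribbon supplies far fewer than a solid volume, so scores that penalize blur can reward the bounded kernel merely for being weaker.

Measure that strength by smoothing repeated draws of unit-variance white noise and taking the gray matter median of N = 1/output variance. Plot accuracy against N, including unsmoothed data and a Gaussian narrowed to each diffusion setting's N. A common curve means averaging suffices to explain the difference. Better accuracy at equal N favors the boundaries.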